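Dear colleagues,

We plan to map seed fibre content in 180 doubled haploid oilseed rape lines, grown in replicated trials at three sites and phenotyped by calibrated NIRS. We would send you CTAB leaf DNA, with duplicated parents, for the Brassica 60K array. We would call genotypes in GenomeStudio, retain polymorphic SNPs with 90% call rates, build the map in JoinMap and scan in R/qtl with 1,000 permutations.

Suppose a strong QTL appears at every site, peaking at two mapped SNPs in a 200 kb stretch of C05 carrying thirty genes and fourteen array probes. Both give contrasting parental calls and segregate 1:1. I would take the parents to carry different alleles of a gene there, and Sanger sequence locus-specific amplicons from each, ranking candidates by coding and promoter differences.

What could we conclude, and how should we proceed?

A peak recurring at three sites would persuade me that something inherited affects fibre. Calibrated NIRS is suitable, permutations control chance peaks, and 180 lines should detect a strong effect. They give limited resolution, however, so the confidence interval may extend well beyond those 200 kb.

The step I hesitate over is going from contrasting calls to different alleles of a gene. Array calling and amplicon comparison suit diploids, where each parent has one corresponding locus. Oilseed rape has closely related A and C subgenomes, which frequently lose or exchange segments. One parent could lack this stretch of C05 altogether, or carry a second A05 copy in its place.

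Do the two SNPs exclude that? A simple deletion should give failed calls, which counts somewhat against it. However, probes can also bind the A05 counterpart, so a parent lacking C05 may still produce a clean, contrasting call. A missing segment also segregates 1:1 in doubled haploids. I notice that only two of the fourteen probes are described as mapped. The others may simply be monomorphic, but C05-specific probes within a deletion would fail in roughly half the lines, and your 90% filter would remove them unnoticed.

In that case, locus-specific PCR would fail in one parent, and redesigned primers might amplify A05, presenting differences between subgenomes as candidate mutations. You would be ranking sequence variants when the cause might be gene dosage.

I would conclude, with good confidence, only that this region influences fibre. Structural variation is a substantial risk, though unproven. Map as planned, but add one check before Sanger sequencing: establish copy number from the unfiltered intensities of all fourteen probes, looking for adjacent failures that track fibre content, and confirm it with parental sequencing depth across C05 and A05. If both parents carry the segment at equal dosage, your amplicon comparison is appropriate. Otherwise, the lost or duplicated genes become the leading candidates.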